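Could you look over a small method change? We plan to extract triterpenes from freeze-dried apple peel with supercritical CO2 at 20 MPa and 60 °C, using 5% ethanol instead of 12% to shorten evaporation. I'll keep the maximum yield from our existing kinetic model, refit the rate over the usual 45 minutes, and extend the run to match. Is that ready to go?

You are carrying one parameter across a change that might alter it. If it does change, the parameter you refit has to compensate, and the curve may still look respectable. In magnetic resonance, taking a line width from a one-site molecule can similarly bias the fitted rate of electron hopping in its two-site relative.

Your inherited number is the maximum yield. Set too high, it would make the rate constant too small and suggest that plenty remains to be collected by waiting.

With less modifier, plant extractions can level off at a lower yield, possibly because the tissue keeps some solute. Others continue after the stronger run has finished and recover most of the difference. Reports conflict, and I can't say which describes apple peel. So first take timed fractions out to at least 90 minutes with each fluid. Plot cumulative yield against solvent-to-feed ratio, and fit both maximum and rate separately for each. Multiply the 45-minute yield ratio by the 5% run's measured gain from extra time, and adopt the change only if that meets your needs.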